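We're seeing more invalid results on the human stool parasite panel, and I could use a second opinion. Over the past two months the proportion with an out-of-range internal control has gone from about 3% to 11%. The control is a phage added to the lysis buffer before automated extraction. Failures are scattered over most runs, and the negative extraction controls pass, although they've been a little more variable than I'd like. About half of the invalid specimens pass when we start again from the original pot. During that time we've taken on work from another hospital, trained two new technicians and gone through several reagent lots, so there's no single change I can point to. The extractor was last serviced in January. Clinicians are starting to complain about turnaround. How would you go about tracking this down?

My best bet is marginal extraction or phage recovery, since even your stool-free controls are wobbling. First plot control Ct for all specimens and negatives over four months, by hospital, technician, lot and extractor position. A general shift suggests the process, while a separate tail suggests particular specimens.

I'd check these in order:

- The phage may be degrading or poorly mixed, especially if it sits in lysis buffer. Use fresh single-use aliquots, added just before extraction.
- Too much stool may be going in, which would explain repeats passing. Watch everyone sample, and standardize the amount.
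- The new hospital may use different containers or fixatives. If failures cluster there, agree on a validated container.
- A reagent lot or the extractor may be underperforming. Compare lots on split specimens, and request a dispensing and magnet check if failures follow position.

The quickest bench test is to rerun about 20 failed eluates neat and at 1:5. Dilution should cost about 2.3 cycles, so an unchanged or earlier Ct means inhibition. If it stays late or absent, spike control nucleic acid into the eluate. Normal amplification then points to loss before PCR.

Meanwhile, re-extract invalids the same day, and keep your acceptance limits. Validate dilution before reporting negatives from it, and send persistent failures for antigen testing, microscopy or referral.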